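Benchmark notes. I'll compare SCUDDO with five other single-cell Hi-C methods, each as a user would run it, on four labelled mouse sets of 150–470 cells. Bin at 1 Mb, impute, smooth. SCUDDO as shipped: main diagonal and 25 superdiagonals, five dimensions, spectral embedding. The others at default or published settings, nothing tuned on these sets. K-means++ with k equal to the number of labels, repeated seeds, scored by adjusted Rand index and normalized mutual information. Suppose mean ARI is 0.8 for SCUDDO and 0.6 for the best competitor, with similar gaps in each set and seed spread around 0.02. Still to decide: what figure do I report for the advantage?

The gap is 0.8 minus 0.6, so I need to see whether anything is large enough to undermine 0.2. Seed spread is about 0.02, a tenth of that, and averaging reduces it further. The finite number of cells matters more. For three balanced classes, these scores correspond roughly to 7% and 15% misassigned, a difference of about 12 cells in the smallest set and 40 in the largest. Sampling could move one set's gap by roughly 0.05–0.1, but is unlikely to produce similar gaps in all four. Neither score is at the ceiling.

Could 25 superdiagonals and five dimensions simply be a fortunate choice? Other settings might shrink the lead, just as tuning might improve a competitor. That would bias my figure if I had selected the settings using these labels. But nothing was tuned on these sets, and I am comparing the methods as a user would run them, so the defaults are part of what is being tested. A parameter sweep would address robustness, and its best or worst result would not replace this estimate.

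I'll report an advantage of about 0.20 ARI units, 0.80 against 0.60 for the best competitor, at default or published settings on four mouse datasets at 1 Mb with the number of clusters supplied. I'll show the four individual gaps, label 0.02 as seed variation, and give normalized mutual information separately. I'll use the absolute difference, since “33% better” could be mistaken for a gain in classification accuracy.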